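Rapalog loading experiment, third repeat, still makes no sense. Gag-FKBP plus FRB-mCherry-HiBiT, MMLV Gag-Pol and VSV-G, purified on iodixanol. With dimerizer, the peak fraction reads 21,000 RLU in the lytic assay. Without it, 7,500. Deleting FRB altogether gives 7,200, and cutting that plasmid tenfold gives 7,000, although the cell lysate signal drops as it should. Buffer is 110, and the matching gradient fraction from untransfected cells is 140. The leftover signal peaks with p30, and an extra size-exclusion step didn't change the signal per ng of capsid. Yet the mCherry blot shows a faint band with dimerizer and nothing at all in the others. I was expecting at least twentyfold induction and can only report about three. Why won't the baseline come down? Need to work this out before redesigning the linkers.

Your baseline is probably the particles themselves, since it ignores a tenfold plasmid cut and follows capsid. MMLV particles with VSV-G can give lytic signal without any HiBiT, possibly because viral peptides weakly complement LgBiT. Purification won't remove that, and untransfected cells don't control for it.

Make three preps with untagged FRB-mCherry and read them beside your samples at matched p30. A reading near 7,000 confirms it is independent of tagged cargo. Subtract buffer from everything, then subtract the untagged signal, scaled to each sample's p30. Count only an excess above three standard deviations of the untagged preps as detected.

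Plasmid contamination is less likely. Signal without LgBiT suggests luciferase. If a HiBiT blot shows strong Gag-sized bands, sequence the packaging plasmids and remake from clean stocks.

Subtracting about 7,000 leaves 14,000 versus roughly 500, so induction could well exceed twentyfold, though that denominator is too uncertain to quote and may be undetectable above background. Leave the linkers alone, and use mCherry fluorescence or a more sensitive blot as an independent check.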